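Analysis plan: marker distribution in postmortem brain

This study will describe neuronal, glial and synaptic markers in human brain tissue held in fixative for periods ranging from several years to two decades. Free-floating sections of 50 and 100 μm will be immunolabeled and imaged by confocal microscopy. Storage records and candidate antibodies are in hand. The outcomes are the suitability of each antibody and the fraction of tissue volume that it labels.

The years spent in fixative are the critical feature of this material. After such storage, some sound antibodies stain weakly or only peripherally in 72 hours, so scoring at that point would understate both outcomes.

All sections will undergo 18–24 hours of ultraviolet treatment before labeling to limit autofluorescence. No retrieval or clearing will be performed. Underperforming antibodies will be reapplied, freshly diluted to 1:200–1:250, for one or two additional 72-hour periods at 4 °C. The default will be two primary applications at 50 μm, and three primary plus two secondary applications at 100 μm.

These defaults have chiefly qualitative support and no demonstrated advantage over stronger antibody or an equally long continuous incubation. We will therefore assess one, two and three applications on serial sections, including the longest-stored case and controls lacking primary. Background-subtracted signal, acquired at constant settings, will be plotted by depth, with a central trough read as incomplete penetration. We will adopt the smallest number yielding uniform labeling and correct morphology. Antibodies still failing after three will be replaced with others against the same target.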